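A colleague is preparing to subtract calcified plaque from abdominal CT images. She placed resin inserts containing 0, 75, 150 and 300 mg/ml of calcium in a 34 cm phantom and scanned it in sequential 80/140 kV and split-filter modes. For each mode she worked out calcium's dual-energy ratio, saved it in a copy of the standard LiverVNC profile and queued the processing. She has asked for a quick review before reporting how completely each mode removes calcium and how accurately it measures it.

A material's dual-energy ratio changes with object size, and the direction depends on the acquisition. It can increase with diameter at sequential 80/140 kV while decreasing with a split filter. In both cases, calcium moves less than iodine.

Her copied profile still applies the iodine beam-hardening correction, which assumes a head-sized entry and adjusts it by an amount suited to iodine. Her ratios already include the effect of size, so it is counted again. Substituting head-sized ratios would still leave calcium overcorrected.

The consequence follows approximately from calculated/true concentration = (R_true − 1)/(R_effective − 1), where R_effective is the ratio after adjustment. In her sequential series, that ratio will probably be too high, leaving visible calcium and losing roughly a fifth of the concentration. In her split-filter series, it may approach or pass below one, driving inserts to either end of the HU scale. Her comparison would largely reflect a software setting.

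I recommend these revisions, of which the third matters most.

1. Keep the existing scans, provided 34 cm represents her patients, and add a phantom near 20 cm in both modes.
2. Regress low-energy HU on high-energy HU for each size and mode. The slopes reveal her scanner's trends. Enter the matching slope for each dataset.
3. Disable the iodine beam-hardening correction.
4. Set the basis materials to fat and resin.
5. Build a separate enhancement-to-concentration calibration for each size and mode with those settings.
6. Subtract the blank insert's virtual non-contrast value from the others, because resin itself lies above zero. Residuals that grow with concentration call for a lower ratio, and increasingly negative ones call for a higher ratio.

Extra dose or iterative reconstruction will not repair this bias. The expected magnitudes rest on one scanner, one software version and two sizes, so she should confirm them by processing with the correction on and off.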